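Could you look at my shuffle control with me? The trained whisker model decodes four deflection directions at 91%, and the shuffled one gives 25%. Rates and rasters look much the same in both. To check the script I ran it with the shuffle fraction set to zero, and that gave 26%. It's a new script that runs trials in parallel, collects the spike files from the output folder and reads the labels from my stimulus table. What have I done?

You've most likely paired the spike files with the wrong labels. A zero shuffle should reproduce 91%, and 26% is chance for four directions, so the fault is in the new pipeline and the 25% tells you nothing about the shuffle yet. Parallel trials finish out of order, folder listings have no guaranteed order, and even an alphabetical sort puts trial 10 before trial 2. Any of those would scramble the labels while leaving the rasters looking normal.

Print the first twenty filenames in the order they're loaded, beside the labels they're given. If the names contain trial numbers, match those to the stimulus table and refit, which may rescue your runs without any resimulation. For a lasting fix, have each worker save the trial ID and the direction it actually presented along with the spikes, and join on that ID.

If the order is right, check that these are the right files. Leftovers from earlier runs or workers overwriting each other can do the same thing, so use a fresh folder for each run and confirm there is exactly one file per trial. Check too that workers take their direction from the table rather than drawing their own.

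If it's still at chance, run a few identical trials through the old and new scripts, serially and with the same seeds. If the spikes match, the problem is in loading or decoding, such as a changed neuron order or counting window. If they differ, compare the stimuli and weights just before simulation, because the new script may not load the trained weights, or may rebuild the connections incorrectly even at zero shuffle.

Once zero shuffle gives about 91%, rerun the real control with plasticity frozen and the classifier refitted for each shuffle, and keep the zero case in every batch as a check. Don't be surprised if shuffled accuracy comes out well above chance, since random networks often preserve plenty of stimulus information.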